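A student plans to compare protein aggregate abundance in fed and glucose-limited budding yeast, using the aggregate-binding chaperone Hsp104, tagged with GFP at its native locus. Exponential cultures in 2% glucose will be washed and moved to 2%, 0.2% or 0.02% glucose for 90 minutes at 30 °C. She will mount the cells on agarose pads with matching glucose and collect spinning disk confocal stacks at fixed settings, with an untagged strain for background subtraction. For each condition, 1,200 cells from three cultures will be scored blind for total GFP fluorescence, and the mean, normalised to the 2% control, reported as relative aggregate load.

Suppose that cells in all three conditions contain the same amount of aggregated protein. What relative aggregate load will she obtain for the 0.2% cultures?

Hsp104-GFP reveals aggregates by moving from the diffuse pool into foci. Each GFP molecule is about equally bright in either place, so a cell's total fluorescence measures how much tagged Hsp104 it contains, regardless of how much is bound to aggregates.

That would still give a ratio of 1 here if the amount of reporter stayed constant. However, the tagged gene retains the native HSP104 promoter, which responds to glucose limitation. As protein kinase A activity falls, Msn2 and Msn4 activate transcription without needing any extra aggregation. Ninety minutes is long enough for new Hsp104-GFP to be made and for much of it to mature, and 0.2% glucose still supports protein synthesis. The 2% control does not share this sustained induction, so normalising preserves the difference. Background subtraction, blinding and large cell numbers cannot remove it either.

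She should therefore obtain a relative aggregate load above 1 for the 0.2% cultures, although the true value is 1. Something like 1.5 to 2 is plausible as a rough estimate, but the size depends on the strength of induction and cannot be calculated from the design.

She should report this measurement as relative Hsp104-GFP abundance. Scoring the fraction of fluorescence in foci would come closer to her question, although reporter abundance can affect that too. To compare aggregate load, she should use a reporter whose level is verified to stay constant and confirm the result by measuring insoluble protein.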